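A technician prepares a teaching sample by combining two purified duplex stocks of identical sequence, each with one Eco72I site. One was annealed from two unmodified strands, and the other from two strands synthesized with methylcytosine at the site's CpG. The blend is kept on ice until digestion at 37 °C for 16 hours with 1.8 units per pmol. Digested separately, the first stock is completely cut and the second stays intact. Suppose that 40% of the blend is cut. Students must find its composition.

**1. How do the cut and intact bands arise?**

Eco72I cleaves molecules from the unmodified stock and leaves those from the methylated stock. The separate digests confirm both behaviors under these conditions, so each band traces back to one stock.

**2. When would such bands be ambiguous, and are they here?**

They are ambiguous when some duplexes carry a methyl group on only one strand, as can happen after incomplete enzymatic methylation or after melting and reannealing a mixture. At this dose, very roughly half of those molecules would be cut, so they would contribute to both bands and need their own calibration. Here the strands were paired with like partners before mixing, and the blend was never melted. There is no appreciable source of hemimethylated DNA.

**3. What is the composition?**

Read it directly from the gel. The unmethylated fraction equals product signal divided by total signal, so the blend is about 40% unmethylated and 60% fully methylated. The existing controls are sufficient, and no correction is needed.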